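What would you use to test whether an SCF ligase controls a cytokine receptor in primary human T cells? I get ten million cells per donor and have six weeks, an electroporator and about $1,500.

I'd knock out the candidate F-box protein by Cas9 RNP electroporation, which is efficient in T cells and should just fit your budget.

1. While guides ship, treat activated cells with 0.5 µM MLN4924 for four to six hours. Receptor accumulation implicates a cullin ligase.
2. Activate with CD3/CD28 for 48 hours, then electroporate one million cells with 40 pmol Cas9 and 100 pmol sgRNA. Run two guides separately, plus an AAVS1 control, in three donors. If your candidate is βTrCP, target both paralogues (BTRC and FBXW11) together as well as singly, since they cover for each other on some substrates.
3. Expand in IL-2 for five to seven days and confirm editing by Sanger sequencing.
4. Measure surface receptor by flow and turnover by cycloheximide chase. Rest cells without cytokine overnight first, since ligand can drive internalisation.

If you have no F-box candidate, target CUL1 and read at three to four days, before poor growth confounds things.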